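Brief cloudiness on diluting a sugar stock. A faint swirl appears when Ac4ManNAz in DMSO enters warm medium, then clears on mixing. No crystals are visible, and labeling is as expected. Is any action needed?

No action is needed. Where the stock first meets the medium, the DMSO disperses and briefly leaves the fairly hydrophobic acetylated sugar above its local solubility. It redissolves as you mix. DMSO and water also have different refractive indices, so even pure DMSO makes a visible swirl. With clear medium and the expected labeling, you can carry on as you are.

Keep adding the stock to warm medium and mixing straight away, ideally in a tube before it goes onto the cells, so they never meet a concentrated pocket of DMSO. A typical final concentration is 25 to 50 µM, which from a 50 mM stock keeps DMSO at or below 0.1%. Let frozen aliquots reach room temperature before opening, because DMSO readily absorbs water.

It would only be worth revisiting if the haze persisted after mixing, crystals appeared under the microscope, or labeling began to drop. In that case, make a fresh stock in dry DMSO and add it more slowly while swirling.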